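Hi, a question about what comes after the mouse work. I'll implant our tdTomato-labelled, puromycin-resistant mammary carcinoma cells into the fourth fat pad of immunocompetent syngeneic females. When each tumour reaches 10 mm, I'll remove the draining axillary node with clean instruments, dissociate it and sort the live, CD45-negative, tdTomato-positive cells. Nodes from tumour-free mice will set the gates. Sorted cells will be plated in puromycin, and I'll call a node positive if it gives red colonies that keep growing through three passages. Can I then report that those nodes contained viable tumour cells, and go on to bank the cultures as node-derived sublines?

Could a red event be something other than a tumour cell? Yes, because host cells can take up fluorescent debris. Tumour-free nodes never meet that debris, so they are an imperfect guide to the background in a draining node. That would matter if you were scoring sorted events. Does it matter for your endpoint? Hardly at all. CD45 gating removes most phagocytes. A stromal cell with borrowed protein would lose its colour as it divided and would die in puromycin. Red growth through three passages requires inherited, working transgenes.

Could real tumour cells get in by accident? The axillary node lies well away from the fourth fat pad, so direct growth from a 10 mm tumour is unlikely. Clean instruments deal with the main route of carryover. Cells in the node's small blood volume are possible, but should be rare. You are also claiming only that viable cells were present, without claiming established metastases or a lymphatic route.

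What about fusion with a host cell? It can happen, but it is uncommon and would still require a tumour cell parent. I do not see it overturning the result.

Could the immune system remove labelled cells or favour those that silence the markers? It could, since both proteins are foreign. Sorting and culture will lose cells too. Those effects can make you miss an involved node, but they would not create a positive one.

So I am confident that your criterion supports the statement you want to make. Go ahead as planned. Report that the positive nodes contained viable tumour cells, and bank the cultures as node-derived sublines.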